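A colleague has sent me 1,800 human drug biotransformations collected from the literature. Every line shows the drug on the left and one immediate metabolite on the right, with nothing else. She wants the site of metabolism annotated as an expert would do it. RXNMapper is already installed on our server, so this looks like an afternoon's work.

Being installed is a poor reason to choose it. With co-reactants absent, RXNMapper can map a drug's own oxygen onto a newly added one, probably explaining why it gets about half of such labels exactly right while maximum common substructure alignment gets about two thirds. I will start from that alignment, or the similarly accurate LocalMapper, then apply chemical rules to locate where each reaction starts. Since the evidence is narrow, I will compare against a hand-labelled sample, keeping exact matches apart from partial ones and inspecting the latter for borrowed atoms.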